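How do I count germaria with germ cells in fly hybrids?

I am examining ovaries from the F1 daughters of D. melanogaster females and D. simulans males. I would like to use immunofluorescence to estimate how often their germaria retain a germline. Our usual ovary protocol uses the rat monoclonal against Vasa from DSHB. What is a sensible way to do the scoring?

Use a Vasa antibody that you have shown to stain germaria in both parental species. Your usual monoclonal sees the melanogaster protein and misses the simulans one, yet simulans Vasa is the only form that has been detected in these hybrids from the germarium through stage 3. Populated germaria can therefore appear blank, even beside stained older chambers. Adjust imaging for weak hybrid signal, then divide germaria positive with the validated antibody by all those examined. Evidence across strains is limited, so co-stain with both antibodies to check your own cross.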